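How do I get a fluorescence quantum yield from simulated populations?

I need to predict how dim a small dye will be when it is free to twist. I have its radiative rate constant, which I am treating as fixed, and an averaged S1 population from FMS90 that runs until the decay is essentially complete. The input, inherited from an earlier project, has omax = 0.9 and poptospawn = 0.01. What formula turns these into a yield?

Your S1 curve falls because trajectories spawn ground-state functions and hand amplitude to them, so any yield derived from it depends on which spawns were allowed. FMS90 keeps a child only if its overlap magnitude with the parent exceeds omax at spawning and, following back-propagation, its overlaps with the existing basis stay under omax. Your 0.9 looks generous on the second count but is severe on the first. It can prolong the decay and make the dye seem too bright. A setting around 0.1 can do likewise through the second requirement.

Regenerate the populations at omax = 0.5 before integrating. Then, provided emission is much slower than nonradiative decay, use

Φ ≈ k_r ∫ P(t) dt,

where k_r is your radiative rate constant and P is the S1 population, starting at one. Any percentage error in that area passes straight into Φ.

Recalculate Φ at 0.4 and 0.6 with unchanged initial conditions, since this working range is not guaranteed for every dye. Agreement shows stability, though it does not prove accuracy. Keep the 0.9 result out of your error estimate.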